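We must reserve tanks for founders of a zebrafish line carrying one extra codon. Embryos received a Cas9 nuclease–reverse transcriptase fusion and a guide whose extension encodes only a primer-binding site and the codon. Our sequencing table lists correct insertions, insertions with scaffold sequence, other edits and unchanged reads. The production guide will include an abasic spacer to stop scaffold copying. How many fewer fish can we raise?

Start from how each read arises. The editor cuts both strands and copies the codon onto one end, forming the first junction. End joining must then close the second. Let E, S, F and U count exact, scaffold-containing, other faulty and unedited reads, with total N.

Yield is Y = E/N, and precision is P = E/(E + S + F). Therefore Y = P × (1 − U/N).

The tempting forecast, (E + S)/N, assumes that every allele spared scaffold copying becomes exact. Yet the spacer does nothing to align the second junction, and in embryos, unlike cultured human cells, E/N does not detectably grow. If the edited fraction halves while E/N holds steady, P doubles and Y stays put. Your supply of correct alleles follows Y, so the spacer justifies no reduction in tanks.

To raise Y severalfold, add roughly 13 nt of downstream homology between scaffold and codon template. Few loci support these expectations, so measure Y in about ten individual embryos before booking space. Establish germline transmission later by sequencing offspring.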